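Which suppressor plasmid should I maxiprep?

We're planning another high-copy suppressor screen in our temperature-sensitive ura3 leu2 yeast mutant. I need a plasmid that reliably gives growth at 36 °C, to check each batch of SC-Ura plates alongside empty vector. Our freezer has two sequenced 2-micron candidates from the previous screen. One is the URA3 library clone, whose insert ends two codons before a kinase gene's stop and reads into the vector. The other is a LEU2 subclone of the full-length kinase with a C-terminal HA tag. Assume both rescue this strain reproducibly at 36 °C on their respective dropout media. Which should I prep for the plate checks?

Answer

Start with what the control has to do on those plates. Your strain is ura3, so it needs a plasmid-borne URA3 to grow on SC-Ura at any temperature. The LEU2 subclone could suppress the temperature sensitivity perfectly and the cells would still starve for uracil. You could cotransform it with an empty URA3 vector, but that adds a second plasmid to maintain and makes the control less like your library transformants.

The library clone's untidy end is the obvious reason to hesitate. Losing two codons and reading into vector gives the kinase an altered tail, and the transcript has to terminate somewhere in the backbone. Either could affect activity or abundance, but you have already stipulated that this exact construct rescues reproducibly at 36 °C on its dropout medium, which is the whole requirement. Whether the tail or another part of the insert contributes to suppression would matter for a mechanistic claim, but it has no bearing on a plate check. Likewise, the HA tag on the other construct is useful only if you plan to detect the protein.

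Copy number does vary between cells carrying 2-micron plasmids, and some daughters lose them. However, SC-Ura keeps selecting for the URA3 clone, and that variation was already present when it rescued. Your screening library will behave in the same way, so this makes it a representative control. As for propagation, the clone has already been recovered and sequenced, and nothing you describe suggests that it rearranges or is toxic in E. coli, so scaling up should be routine.

Maxiprep the URA3 library clone and run it beside the empty URA3 vector as planned. A good batch at 36 °C will support the suppressor transformants while the empty-vector cells fail to grow. I'm very confident in that choice, and I see no reason to repair the end of the gene or move the full-length version into another backbone first.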